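Surface plasmon resonance is used to confirm that two proteins bind, by flowing one over the other on a sensor. A real partner can fail the test when purified as a dimer, probably because the binding site lies between its halves. Splitting it with acid can reveal binding.

Pull-downs, which collect a protein with its companions, have a similar weakness. One antibody against the protein α2δ1 can miss it in complexes where another finds it, possibly because sugars cover the first one's site. In each case, something present goes unrecognized.

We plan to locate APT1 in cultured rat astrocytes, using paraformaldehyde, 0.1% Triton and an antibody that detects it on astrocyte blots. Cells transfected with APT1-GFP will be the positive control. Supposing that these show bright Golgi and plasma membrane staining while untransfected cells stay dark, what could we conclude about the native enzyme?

That negative would depend on a single kind of contact, and an obstructed site gives the same darkness as a missing protein. The epitope corresponds to the dimer's binding face, while folding or crosslinked neighbours may supply the cover. We might wrongly decide that native APT1 is too scarce to see, and that it lives wherever the fusion does.

Neither follows. In human lines, Triton can reveal overexpressed APT1 while missing the endogenous protein, which appears mainly mitochondrial after denaturing retrieval. The fusion's location seems to be imposed by its tag. Findings vary between laboratories, and in rat astrocytes this is only a suspicion. To test it, replace Triton with 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, followed by 5 minutes at 95°C. Wash thoroughly and co-stain for the mitochondrial marker TOM20, confirming that it survives. Compare both treatments in normal and knockdown astrocytes, and assign a location only to signal that depletion removes.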